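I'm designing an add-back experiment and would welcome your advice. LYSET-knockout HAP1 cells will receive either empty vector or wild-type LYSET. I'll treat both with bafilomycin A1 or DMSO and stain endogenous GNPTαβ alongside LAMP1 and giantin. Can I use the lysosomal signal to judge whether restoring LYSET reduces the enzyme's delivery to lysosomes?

A protein's location after drug treatment reveals its normal fate only if the drug preserves it where it would have been digested. That can fail with prolonged bafilomycin, which leaves GNPTαβ staining in the Golgi of LYSET-knockout SKMEL30 cells, though no numbers back that single-line observation. You are working in HAP1 knockouts, where bafilomycin does stabilize the enzyme in lysosomes, so your readout fits the question.

Confirm LYSET expression by blot, then treat and stain the empty-vector and add-back cells side by side. Include parental cells as the benchmark for full rescue, and GNPTAB knockouts to define antibody background, especially around the Golgi. Acquire everything at the same settings and measure GNPTαβ within the LAMP1 and giantin masks across independent cultures.

The key comparison is how much lysosomal signal each line gains with bafilomycin over its own DMSO control. Expect a gain in the empty-vector cells.

Run the experiment as designed. If add-back shrinks that gain and restores Golgi staining in DMSO, conclude that LYSET reduces lysosomal delivery of GNPTαβ.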